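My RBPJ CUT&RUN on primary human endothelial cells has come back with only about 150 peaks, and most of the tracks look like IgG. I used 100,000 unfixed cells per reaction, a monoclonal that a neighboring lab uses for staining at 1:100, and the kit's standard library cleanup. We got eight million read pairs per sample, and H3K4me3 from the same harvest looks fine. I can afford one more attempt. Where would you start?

I would start with the antibody, since success in staining says little about CUT&RUN. Your H3K4me3 shows that the basic workflow is sound, but it is a much easier target. In priority order, I would make these changes:

- Use an antibody with RBPJ ChIP or CUT&RUN data, such as D10A4, starting at 1:50 overnight at 4°C. If that was your clone, try another validated for ChIP.
- Preserve short fragments, because standard cleanups can lose transcription factor footprints. Follow the kit's small-fragment protocol, typically with about 1.8x beads after ligation and 1.2x after PCR.
- Increase to 500,000 cells, and include a reaction fixed in 0.1% formaldehyde for one to two minutes, as RBPJ binds transiently. Reverse the crosslinks before purification.
- If your question allows it, plate on immobilized DLL4, since Notch activation strengthens binding at responsive sites.

Before spending anything, plot your existing insert sizes. If few are below 120 bp, cleanup becomes the leading suspect. Otherwise, call peaks on those fragments alone and look for the RBPJ motif.

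Check the new libraries by qPCR at the HES1 and HEY1 promoters against IgG and a negative region. Sequence only enriched ones, aiming for 15 million pairs. If none enrich, put the sequencing money toward ChIP with DSG and formaldehyde crosslinking on several million cells.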